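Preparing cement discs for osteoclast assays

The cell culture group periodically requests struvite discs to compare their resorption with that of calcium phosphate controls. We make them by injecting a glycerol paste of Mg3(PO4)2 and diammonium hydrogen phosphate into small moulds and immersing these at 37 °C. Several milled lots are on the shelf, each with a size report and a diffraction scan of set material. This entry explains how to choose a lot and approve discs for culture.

Picking the finest lot could lead the group to report struvite resorption from discs containing mostly dittmarite and unreacted powder.

1. Choose powder near 13 µm. Finer material brings no gain in conversion and apparently restricts incoming water, favouring the hydrate that needs less of it. Thin discs should not be presumed exempt.
2. If filling is difficult, swap about 25% of the Mg3(PO4)2 for 3–4 µm powder. Mixed sizes flow more readily, but use as little as works because fines cost struvite.
3. Hold salt at 20% of powder mass and loading at 2.95 g/mL, so that differences in plateau syringe force reflect particle size.
4. Refine diffraction patterns by the Rietveld method on days three and seven, including struvite, dittmarite, newberyite and Mg3(PO4)2. Extra soaking may leave dittmarite behind, and the size guidance has only been established for one recipe.
5. Recheck stored paste, since it can stiffen and form dittmarite.
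6. Send the measured composition with the discs, so that resorption is attributed to the right material. Higher struvite content is not proven biologically superior.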